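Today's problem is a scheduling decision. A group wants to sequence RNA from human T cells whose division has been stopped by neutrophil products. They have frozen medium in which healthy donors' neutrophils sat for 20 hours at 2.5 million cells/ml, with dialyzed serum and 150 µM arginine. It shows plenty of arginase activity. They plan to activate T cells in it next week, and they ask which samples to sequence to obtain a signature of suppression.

Before choosing samples, ask whether those T cells will be suppressed at all. They will probably divide faster than controls, so the group could end up labeling a growth signature as suppression.

Why? Neutrophils release a small stimulatory factor within minutes, while their arginase needs about 48 to 72 hours of conditioning to remove enough arginine to dominate. The enzyme assay reports capacity under optimized conditions, and you cannot count on the transferred enzyme catching up before the T cells divide.

So have them make fresh supernatants at the same density, harvested at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start. They should measure residual arginine, then divide each culture's proliferation by that of the same donor's activated medium control.

Now they can choose. Sequence a condition that demonstrably suppresses, probably 72 hours, alongside its inhibited partner and the medium and inhibitor-only controls. The partner shows which changes depend on arginase. These timings rest on limited evidence, so run the pilot before paying for libraries.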